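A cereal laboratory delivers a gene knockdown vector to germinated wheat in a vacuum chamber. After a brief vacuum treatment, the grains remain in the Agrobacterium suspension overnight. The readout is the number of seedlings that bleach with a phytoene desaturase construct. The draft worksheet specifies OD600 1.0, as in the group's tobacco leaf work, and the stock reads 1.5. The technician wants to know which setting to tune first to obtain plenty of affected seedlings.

Consider what each grain experiences. The vacuum is brief, but contact with bacteria lasts for hours. If extra cells only added chances for delivery, silencing would rise with density and then level off. With prolonged contact it often falls again, for reasons that remain uncertain. A density borrowed from leaves may therefore lie well beyond the peak, so tune density first.

For vacuum-treated wheat seed, begin near OD600 0.3. Since stock volume × stock OD600 = bath volume × target OD600, a 50 mL bath needs 50 × 0.3 / 1.5 = 10 mL of stock and 40 mL of infiltration medium.

The peak can move with host and delivery method. Run replicate batches at 0.2, 0.3, 0.4, 0.6, 0.8 and 1.0, holding pressure and contact time constant. Pair each with an empty-vector batch, since inoculation damage can mimic bleaching.

Dead grains are lost output, so record survival and maximise usable silenced seedlings divided by all grains treated. That ratio measures frequency only. Establish the depth of knockdown by RT-qPCR.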